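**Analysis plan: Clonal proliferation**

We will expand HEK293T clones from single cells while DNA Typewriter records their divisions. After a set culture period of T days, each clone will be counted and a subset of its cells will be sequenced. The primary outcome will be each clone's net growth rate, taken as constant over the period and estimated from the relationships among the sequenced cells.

Topology and branching times will be inferred jointly in SciPhy, with the origin set to T. We will not re-date a fixed UPGMA tree, which more than doubles estimated growth in this system. The sampling fraction will be estimated, since its counted value biases constant-rate growth downward. If computing is insufficient, we will multiply all UPGMA branches by T/root height and fit a birth-death-sampling model to those fixed times. We will accept a net rate r when exp(rT) is consistent with the final count and ln(2)/r with known doubling times.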